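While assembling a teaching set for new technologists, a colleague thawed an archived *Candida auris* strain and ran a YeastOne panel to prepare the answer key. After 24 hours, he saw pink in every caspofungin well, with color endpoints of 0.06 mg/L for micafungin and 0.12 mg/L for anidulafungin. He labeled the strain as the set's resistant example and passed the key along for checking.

That label is premature. Even when caspofungin inhibits a wild-type strain, residual metabolism can color the full row pink. He should view the well bottoms with a magnifying mirror and choose the lowest concentration that cuts growth by about half versus the control, setting color aside. His other two endpoints were properly read by color, and neither is above 0.25 mg/L, the level that raises suspicion of an *FKS1* mutation. The strain is probably wild type. Because these off-label rules have limited support, he should sequence it before finalizing the key.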